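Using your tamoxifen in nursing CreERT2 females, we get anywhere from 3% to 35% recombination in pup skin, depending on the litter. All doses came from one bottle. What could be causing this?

Uneven delivery through milk is the likeliest cause, since litter size, nursing and maternal dosing all affect exposure. Dose dams by weight and keep litter sizes similar. Weigh pups daily, because tamoxifen can reduce lactation.

Start at the same pup age, since delaying a single maternal dose a few days can cut deletion severalfold in kidney. Skin may differ, so compare litters by dosing day, using a calibrated assay for your gene's recombined junction.

Next, check the preparation, as one bottle can still give unequal doses. Dissolve it fully in oil at 37°C, protect it from light and check for crystals. Also keep the skin site, harvest age and Cre zygosity consistent.

Similar results among littermates point to the dam, dosing age or preparation, whereas wide scatter within litters suggests suckling, genotype or sampling.

The most useful test, and usually the fix, is dosing pups directly. If your protocol allows, try 50 µg intragastrically each day from P1 to P3 in two litters.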